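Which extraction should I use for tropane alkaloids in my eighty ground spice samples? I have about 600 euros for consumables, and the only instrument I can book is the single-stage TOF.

Use acidic methanol extraction with mixed-mode strong cation exchange SPE, because a single-stage TOF needs clean, concentrated extracts. A hundred generic cartridges should cost roughly 300 to 400 euros, but get a quote.

Shake 2 g, ideally with atropine-d3, in 20 mL methanol/water/formic acid (60:40:0.4) for 30 minutes and centrifuge. Load 5 mL onto a conditioned 150 mg cartridge, wash with 1% formic acid and methanol, and elute with 5% ammonia solution in methanol. Evaporate promptly and reconstitute in 0.5 mL mobile phase.

Try spikes at your reporting limit in your worst spices first, and load less if recovery is poor. If cartridges prove too expensive, screen with alkaline QuEChERS from bulk salts and reserve SPE for suspects, accepting higher detection limits.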